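A comparison made at one setting partly measures how well that setting suits each competitor.

In fruit flies, nerves offset a partial block of muscle receptors by releasing more transmitter. Some mutants seem incapable of this in conventional low-calcium solution, although they succeed at physiological calcium. Normal animals succeed in both.

Similarly, fat cells acclimatised to 31°C surpass controls in peak respiration when tested at 31°C, but may merely equal them at the conventional 37°C. Neither effect has a known mechanism, but both make a conditional shortfall look absolute.

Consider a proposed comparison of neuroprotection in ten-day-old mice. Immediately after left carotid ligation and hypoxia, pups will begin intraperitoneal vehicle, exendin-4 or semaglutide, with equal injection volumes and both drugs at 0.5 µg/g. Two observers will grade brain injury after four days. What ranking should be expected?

Dose, like calcium or temperature above, is held constant across competitors whose tolerances may differ, so one may be undervalued. Here that is semaglutide. Expect exendin-4 to protect, and semaglutide to look no better than vehicle, inviting the verdict that it never reaches the brain.

The probable explanation is hypoglycaemia. At this dose semaglutide, unlike exendin-4, can depress injured pups' blood glucose rapidly and for at least a day, and increase mortality. Glucose should therefore be measured in injured animals before injection and at 0.5, 2 and 24 hours. Before ranking the drugs, retest semaglutide as one 0.25 µg/g dose with oral glucose, initially 2 mg/g, and confirm that the supplement is sufficient.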